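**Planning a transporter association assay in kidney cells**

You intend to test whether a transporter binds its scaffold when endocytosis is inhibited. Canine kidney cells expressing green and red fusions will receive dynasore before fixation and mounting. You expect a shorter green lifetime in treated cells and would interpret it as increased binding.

A measured decay pools every photon in the channel, so short-lived background resembles FRET. In fixed, mounted rat MTLn3E cells with eGFP and TagRFP, dynasore treatment adds green and red light, probably its own fluorescence, cutting apparent lifetime to about a third. Your preparation therefore needs checking.

For any inhibitor, fully process cell-free, untransfected and donor-only wells beside vehicle controls. Compare lifetimes and both intensities before fixation and after mounting, rejecting compounds that add light or shorten the donor lifetime. Make dynamin knockdown your default, and omit dynasore.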